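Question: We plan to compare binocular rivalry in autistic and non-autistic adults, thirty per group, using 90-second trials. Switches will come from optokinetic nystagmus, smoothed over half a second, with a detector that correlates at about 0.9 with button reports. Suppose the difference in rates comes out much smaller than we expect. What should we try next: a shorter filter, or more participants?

Best answer: Both options skip over whether one extra real event produces one extra counted event. Correlation can't tell you. Whenever a counter catches only a proportion of events, differences shrink by that proportion, and a constant trickle of false alarms can hide the loss by keeping the overall mean plausible.

For illustration, catching 70% of switches while adding three a minute turns true rates of 5 and 20 into 6.5 and 17. You might dismiss a substantial effect, and more participants would only estimate the shrunken gap more precisely.

Nystagmus rates do tend to run high in slow switchers and low in fast ones, so your difference would probably be an underestimate. That rests on one detector, and the explanation above is only plausible, so calibrate yours next. Record reported rivalry and replay with physical reversals in slow and fast switchers from both groups. Fit measured rate = h × reference rate + f, checking against replay because sloppy presses also flatten the line.

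Then match individual events within about 1.5 seconds, centred on the usual lag, allowing for chance matches. Shorten the filter only if misses concentrate among closely spaced switches, since compression can occur without that. If the groups share h and f, divide the gap by h. Otherwise correct each separately as (measured − f)/h, and report both raw and corrected results.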